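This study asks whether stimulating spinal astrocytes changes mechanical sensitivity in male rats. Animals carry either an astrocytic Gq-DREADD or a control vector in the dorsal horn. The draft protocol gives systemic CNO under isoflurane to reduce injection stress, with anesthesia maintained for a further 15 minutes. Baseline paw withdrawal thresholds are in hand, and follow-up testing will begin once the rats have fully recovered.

We will add awake-dosed groups for both vectors and make them the primary test. These rats will be habituated, injected intraperitoneally and allowed to move at once, with activity recorded for at least 15 minutes.

The draft alone could miss the effect. Low-threshold input from touch and movement early in activation appears to determine whether nociceptive synapses strengthen or weaken. Anesthesia removes much of that input, and being awake at testing does not replace it.

Thresholds will be measured at 1.5, 4.5, 24 and 48 hours. Within each dosing condition, the effect is D = mean DREADD change from baseline − mean control-vector change from baseline. We will report D(awake) − D(anesthetized) with a confidence interval, sizing groups from pilot variability.

We predict a negative D(awake) that recovers by about 48 hours, and a D(anesthetized) near zero throughout. Synaptic weakening alone gives no grounds to predict analgesia. An anesthetized null will be interpreted only after confirming receptor expression and awake hypersensitivity. This design cannot distinguish lost sensory input from direct anesthetic action.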